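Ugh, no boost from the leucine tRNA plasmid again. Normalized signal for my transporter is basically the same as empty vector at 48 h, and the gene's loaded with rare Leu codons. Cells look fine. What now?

My best bet is that leucine decoding isn't what limits your transporter. Membrane proteins are often capped by insertion, folding and ER degradation, so even a gene full of rare codons may ignore extra tRNA. Before transfecting again, though, make two quick checks.

First, confirm that your tRNA reads the particular rare codons in the gene, since leucine has six and no single tRNA covers them. If it doesn't, switch isoacceptors. Then look at the raw transporter and normalizer values separately. Some scarce tRNAs can lift even a codon-optimized co-transfected control, though yours may not. If both rose, the ratio is hiding a response, so compare each with total protein or cell number.

If those are fine, the deciding experiment is to run your transporter beside a version with the rare Leu codons swapped for common ones, plus a soluble reporter rich in the same rare codons. For mammalian cells in a 24-well plate, I'd use 100 ng of target with 0, 50, 100 and 200 ng of tRNA plasmid, topped up to 500 ng with promoterless DNA. Read at 24 and 48 h, since an early gain can plateau away.

If the reporter responds but recoding doesn't help the transporter, the tRNA works and the bottleneck is elsewhere. Try less transporter DNA, a shift to 30 to 33 °C the morning after transfection, or a known stabilizing ligand. If recoding helps but the tRNA boosts nothing, suspect the tRNA construct. Sequence it, check its flanks and terminator, and look for mature tRNA by northern blot. If both work, the transporter probably needs a second isoacceptor too.

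If you're reading this by western, heat samples at 37 °C for 30 minutes, because boiling aggregates many transporters. If it's uptake or surface staining, check total protein too, as any extra could be stuck in the ER. And if you simply need more protein, go straight to a fully codon-optimized gene.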